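**Choosing deletion constructs**

Standard organelle stains can look normal in dendritic cells depleted of the trafficking protein Sec22b, even while one class of endosomes nearly disappears, possibly through misrouting. Those endosomes assist antigen presentation, so the delivery route that the depletion was meant to block may be overrated.

Similarly, removing calcium with a chelator stops Clostridioides difficile spores from germinating and suggests that a calcium signal is indispensable. Trace calcium probably has a separate job as a cofactor. In each case, a treatment reaches beyond its target, and the target takes the blame.

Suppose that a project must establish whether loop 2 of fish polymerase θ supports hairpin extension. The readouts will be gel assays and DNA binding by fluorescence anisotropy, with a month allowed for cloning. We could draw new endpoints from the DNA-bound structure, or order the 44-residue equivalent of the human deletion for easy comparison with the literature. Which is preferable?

The literature deletion acts as the chelator does, removing the loop's body and, less visibly, a hinge that positions the primer. The binding assay, like the normal stains, offers false reassurance, because this mutant binds DNA normally. Its severe extension defect would be wrongly assigned to the body. Calcium can be added back to a well, but this add-back has to be cloned.

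Choose the new endpoints. The borrowed deletion ends on the primer-binding arginine R2448, and retaining that one residue restores roughly normal hairpin extension.

1. Mark every substrate contact near either end of the loop.
2. Delete only the disordered interior, keeping those residues.
3. If you also order the 44-residue deletion, pair it with the version that retains R2448.
4. Make R2448A in the intact enzyme.
5. Titrate all constructs and wild type over a thousandfold range. Attribute the defect to the hinge if the interior deletion and add-back are active and R2448A is impaired.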